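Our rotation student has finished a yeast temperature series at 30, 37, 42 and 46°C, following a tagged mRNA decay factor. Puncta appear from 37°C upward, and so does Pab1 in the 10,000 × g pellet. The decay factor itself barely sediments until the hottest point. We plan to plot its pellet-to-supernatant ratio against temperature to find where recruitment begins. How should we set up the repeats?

Build two curves, one native and one crosslinked. Your present curve may mark where the puncta become tough enough to withstand extraction, and Pab1 cannot vouch for another protein's retention. As each incubation finishes, put half the culture on ice with 1% formaldehyde for 60 minutes, then add glycine to 0.1 M. Wash and fractionate, and heat for 20 minutes at 95°C before loading. Normalize each curve to its own 30°C point. An earlier rise after fixation suggests fragile recruitment. Since supporting evidence is sparse, verify that it tracks puncta counts and that Pyk1 stays soluble.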